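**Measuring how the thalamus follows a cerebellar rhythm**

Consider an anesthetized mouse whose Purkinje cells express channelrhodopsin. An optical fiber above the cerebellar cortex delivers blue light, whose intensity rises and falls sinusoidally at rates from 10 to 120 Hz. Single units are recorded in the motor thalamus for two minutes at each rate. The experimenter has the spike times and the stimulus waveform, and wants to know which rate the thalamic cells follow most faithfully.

With alternating current, differently oriented Purkinje cells can be excited on opposite half-cycles, producing two phase peaks downstream that cancel in the phase-locking value (PLV). That calls for scoring doubled phases as well. Here, however, the stimulus is light, which excites the illuminated cells as it brightens, whichever way they point. The ordinary score is appropriate.

Assign each of the N spikes its stimulus phase θ, inspect the histogram as usual, and compute PLV = |mean(exp(iθ))|. For independent spikes, the 99th-percentile chance level is about 2.1/√N. Allow for testing several rates, then plot PLV against rate.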